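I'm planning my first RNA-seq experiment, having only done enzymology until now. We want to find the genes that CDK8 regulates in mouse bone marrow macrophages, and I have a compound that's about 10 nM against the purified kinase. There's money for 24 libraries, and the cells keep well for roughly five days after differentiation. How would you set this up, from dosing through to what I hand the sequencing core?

I'd use four mice, splitting each one's macrophages six ways: DMSO, your compound and an unrelated inhibitor such as BI-1347, each with and without stimulation. CDK8 matters most for induced genes, and shared hits argue against off-target effects. Mice are your replicates.

Find the dose first, because ATP competition and permeability usually weaken potency in cells. Pretreat for an hour with 10 nM to 3 µM, add 10 ng/mL interferon gamma for an hour, and blot phospho-Ser727 and total STAT1. Take the lowest dose giving maximal suppression.

Plate about a million cells per well in six-well plates, rest overnight with M-CSF, and treat on the same day after differentiation for every mouse. Pretreat for an hour, keeping DMSO at 0.1%, then stimulate for three to four hours to favour direct effects. If only resting cells interest you, substitute 4 and 24 hour harvests for the stimulation comparison.

Lyse in the well and column-purify with DNase. Give the core about 500 ng per sample, with RNA integrity scores above 8, plus a sample sheet. Request stranded poly(A) libraries, prepared in one batch, at 25 to 30 million read pairs each. Check induction of Irf1 by qPCR before submitting.

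Include mouse as a factor in DESeq2. Most CDK8 inhibitors also hit CDK19, so attributing genes specifically to CDK8 needs genetic follow-up.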